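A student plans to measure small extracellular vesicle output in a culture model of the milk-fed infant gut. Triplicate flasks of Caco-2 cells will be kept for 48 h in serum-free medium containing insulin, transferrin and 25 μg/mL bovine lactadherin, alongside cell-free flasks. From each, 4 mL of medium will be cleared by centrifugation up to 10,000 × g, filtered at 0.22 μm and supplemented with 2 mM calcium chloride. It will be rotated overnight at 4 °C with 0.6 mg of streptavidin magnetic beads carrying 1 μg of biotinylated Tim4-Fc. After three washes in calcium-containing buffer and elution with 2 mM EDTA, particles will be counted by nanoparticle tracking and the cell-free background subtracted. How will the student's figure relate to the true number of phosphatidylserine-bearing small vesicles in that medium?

Tim4 capture was developed for ordinary conditioned media and body fluids, and it relies on vesicle phosphatidylserine being accessible. Your medium contains lactadherin, which binds that same lipid with roughly nanomolar affinity and needs no calcium to do so.

The little that Caco-2 cells might secrete would probably matter much less than the supplement. At roughly 50 kDa, 25 μg/mL is about 500 nM, around a hundred times its dissociation constant or more. Your 1 μg of Tim4-Fc in 4 mL provides only a few nanomolar binding sites. Could the vesicles soak up the lactadherin? Even a generous 10¹⁰ vesicles per mL, with several hundred sites each, gives only around 10 nM of sites. Cell binding and degradation would have to remove nearly all the supplement, which is unlikely.

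Clustered Tim4 gains avidity, and overnight incubation allows some exchange, so capture need not be zero. However, the vesicles arrive already coated, and free lactadherin survives clearing and filtration to compete throughout. The cell-free flasks cannot reveal this, because subtraction corrects for added particles and does nothing for missed ones.

The student's figure will most likely be a severe underestimate, possibly close to background, and could be mistaken for low secretion. To measure the loss, spike equal amounts of vesicles into medium with and without lactadherin and compare recovery. For the output measurement, use size-exclusion chromatography and particle counting, accepting that this does not select for phosphatidylserine. If that specificity is essential, collect in lactadherin-free medium after washing the cells, recognising that this changes the model.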